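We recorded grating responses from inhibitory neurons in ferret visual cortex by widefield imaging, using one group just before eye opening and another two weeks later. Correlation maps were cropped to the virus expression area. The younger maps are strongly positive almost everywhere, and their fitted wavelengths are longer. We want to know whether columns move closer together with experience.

Correlation that is positive almost everywhere makes each young map approximately a constant times its cropping mask. A constant scales all wavelet responses equally, so best wavelength(map) ≈ best wavelength(mask). The expression boundary alone could thus produce the longer estimate.

Measure that contribution by passing a uniform map through every ferret's mask with identical fitting settings. Within each age, compare real and uniform wavelengths using a paired test. Infer shrinking spacing only if both ages show repeating patches and depart from their controls. For an age that fails, report spacing as unestablished.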